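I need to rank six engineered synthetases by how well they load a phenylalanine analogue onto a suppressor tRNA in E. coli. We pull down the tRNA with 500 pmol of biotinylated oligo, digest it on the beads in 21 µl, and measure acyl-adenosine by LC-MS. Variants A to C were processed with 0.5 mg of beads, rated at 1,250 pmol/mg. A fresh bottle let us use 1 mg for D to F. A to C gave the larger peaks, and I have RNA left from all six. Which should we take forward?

Hold off on choosing, because the variant groups also differ in bead mass. Half a milligram already binds 625 pmol, enough for all your probe. Doubling that adds little capture and can leave you with less than half the signal from a digest this small. D to F could therefore include your best enzyme. Neither a volume correction nor a standard added afterward accounts for product that never reached the supernatant.

1. Return to the mass given by 1.25 × probe ÷ capacity, which is 0.5 mg.
2. Divide one RNA preparation among triplicates at 0.25, 0.5, and 1 mg. Adopt the smallest pellet that performs about as well as the best. The penalty is too poorly characterized to rescale your old numbers.
3. Repeat all six variants with that pellet and equal RNA inputs. If peaks are weak, raise the RNA for every variant.
4. Compute (summed 2′ and 3′ area ÷ internal standard area) × (total supernatant volume ÷ aliquot volume).

Rank on those values, provided that no-RNase and unrelated-probe controls are blank.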